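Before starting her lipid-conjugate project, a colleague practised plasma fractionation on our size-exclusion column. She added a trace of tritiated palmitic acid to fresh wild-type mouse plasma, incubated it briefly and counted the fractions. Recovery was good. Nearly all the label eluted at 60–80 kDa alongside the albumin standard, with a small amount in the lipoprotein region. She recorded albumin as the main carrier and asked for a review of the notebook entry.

A hasty review would reject this assignment and demand a search for hidden carriers, although her reading is sound.

That concern arises when palmitate is attached to a phosphorothioate oligonucleotide. The backbone then binds proteins in its own right, including histidine-rich glycoprotein, which elutes near albumin. Such a conjugate can stay at 60–80 kDa even without albumin, so every candidate has to be ranked by binding-site concentration divided by Kd.

Her tracer is palmitic acid alone. It has no oligonucleotide backbone to recruit those proteins. Albumin is the established main carrier of unesterified fatty acids in plasma, is present at hundreds of micromolar, and has several tight fatty-acid sites. Her peak is where that chemistry predicts.

She should finish in the usual way: subtract background, sum the counts in the albumin window, divide by total recovered counts, and report the recovery alongside that fraction. The lipoprotein share is calculated likewise. No backbone-binding panel or depletion experiment is needed, and the entry can be approved with albumin as the main carrier.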